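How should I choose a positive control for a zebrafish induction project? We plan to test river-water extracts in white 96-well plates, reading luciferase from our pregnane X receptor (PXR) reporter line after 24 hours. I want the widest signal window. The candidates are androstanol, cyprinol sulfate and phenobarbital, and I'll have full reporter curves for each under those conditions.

Choosing from reporter curves raises the question of whether the winner will still win where it is used. A ranking can fail when it moves to cells that handle the compounds differently. In primary zebrafish hepatocytes, for example, the reporter gets the concentrations roughly right, yet millimolar phenobarbital produces about twice the testosterone 6β-hydroxylation of androstanol, the better reporter agonist. This happens without a constitutive androstane receptor, perhaps because hepatocytes remove steroids faster.

That mismatch requires a second system, and you have only one. Your control will be used in the same line, for the same time and with the same readout as the curves, so any compound loss is already reflected in them.

Simply take the compound with the highest reproducible reporter plateau, and put it on every plate at a concentration just onto that plateau, beside the vehicle wells.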